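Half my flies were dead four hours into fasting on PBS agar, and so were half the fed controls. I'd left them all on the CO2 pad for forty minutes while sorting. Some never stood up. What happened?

The forty minutes on CO2 almost certainly did it. Fed controls died equally and some flies never got up, which points to injury before the fast began. Healthy flies usually last a day or more on agar. Long exposure deprives them of oxygen while the dry gas dehydrates and can chill them. Unconscious flies may also have stuck to wet agar or food, adding to the losses.

Discard this run, including the survivors, since their metabolism and behaviour will be affected. Next time, sort small batches, keeping each under about five minutes at the lowest flow that holds them still, ideally with the gas bubbled through water. Lay the vials on their sides until everyone is walking, which should take only several minutes. Give them at least 24 hours on food, then tip them without anaesthetic into room temperature fasting vials with dry walls. If sorting is unavoidably slow, spread it over several sessions with different flies.

To confirm the fix, include a vial that never goes on the pad. Both groups should have essentially no deaths at four hours. If only the briefly gassed flies die, check the flow and look for ethanol or cleaner residue on the pad, and sort on a chilled plate meanwhile. If both groups die, check for an overheating incubator or an unhealthy stock.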